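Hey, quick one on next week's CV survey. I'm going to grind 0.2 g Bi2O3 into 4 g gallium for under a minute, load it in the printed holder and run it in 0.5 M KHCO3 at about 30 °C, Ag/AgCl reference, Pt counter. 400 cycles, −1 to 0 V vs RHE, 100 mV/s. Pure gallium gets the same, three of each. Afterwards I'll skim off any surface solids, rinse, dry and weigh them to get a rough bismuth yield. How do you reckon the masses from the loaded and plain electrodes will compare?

I'll start with the ceiling: 0.2 g of Bi2O3 can give about 179 mg of bismuth. It is tempting to assume that plain gallium gives nothing, but gallium oxidises above roughly −0.5 V versus RHE. About half of every sweep lies in that range, totalling over an hour across 400 cycles.

A nanometre skin would weigh almost nothing. However, repeated oxidation and cathodic disruption keep exposing fresh metal, and in bicarbonate I expect some oxidised gallium to precipitate as GaOOH or related solids, losing electrical contact. Each unrecovered coulomb gives about 0.35 mg of GaOOH, so an illustrative net 5 to 20 mA during those periods gives roughly 7 to 30 mg. That matters when only part of the bismuth is recovered. Subtracting the blank is also unreliable, because the powder changes the surface area and galvanic behaviour.

I also worry about what else the skim collects. Just 10 µL of trapped gallium weighs about 60 mg and survives a water rinse, while unreduced Bi2O3 weighs slightly more than the bismuth it would yield.

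I expect the loaded electrodes to give more solid, but the plain ones should also give a weighable, gallium-derived residue, possibly a sizeable fraction of the loaded mass. Weighing will overstate the bismuth recovered and could even suggest a yield above 100%. I would digest the solids for Bi and Ga by ICP, use XRD to distinguish metal from oxide, and try −1 to −0.6 V to suppress gallium oxidation.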